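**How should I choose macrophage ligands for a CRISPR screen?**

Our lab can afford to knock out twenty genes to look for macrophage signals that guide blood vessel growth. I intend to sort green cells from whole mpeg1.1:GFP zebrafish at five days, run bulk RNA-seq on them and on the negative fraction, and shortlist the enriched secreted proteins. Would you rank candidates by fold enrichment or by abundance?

Either ranking depends on the RNA coming from macrophages, so settle that first. Your positive fraction will also hold other immune populations and unidentified cells expressing skin and collagen genes. A ligand made by one of those can be both abundant and enriched, and cost you a knockout. Comparing against the negative fraction won't identify its source.

Spot some sorted cells onto slides and run HCR for *mfap4*, using another fluorophore for a mix of *mpx*, *cldnh*, *hepacam2*, *eomesa*, *gata3* and *col1a2*. Validate the probes on intact larvae and include an unprobed control. Decide beforehand how many cells must be positive solely for *mfap4*, for example 95%.

If you come in under that, I'd first add a red *mfap4* reporter and take live, double-positive singlets. It isn't a demonstrated cure and might discard a subset that makes your best ligand, so redo the staining on both double-positive and green-only cells. Single-cell RNA-seq with marker-based annotation is your other option.

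Once you have a passing sort or an annotated macrophage cluster, drop weakly expressed genes, rank by enrichment, and screen the top twenty that HCR places in macrophages.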